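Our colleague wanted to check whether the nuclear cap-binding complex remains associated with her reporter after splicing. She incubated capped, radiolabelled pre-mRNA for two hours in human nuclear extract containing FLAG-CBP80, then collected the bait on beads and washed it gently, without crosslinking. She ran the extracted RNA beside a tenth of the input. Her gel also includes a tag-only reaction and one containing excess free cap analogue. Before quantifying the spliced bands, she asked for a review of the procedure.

The procedure suits the question, and she can quantify the gel she has. CBP80 associates with capped RNA through its partner CBP20, and gentle washing helps preserve that arrangement.

A similar-looking experiment would need more care if it used eIF4A3 to measure exon junction complex deposition. That protein can be loosely recruited to a spliceosome or locked onto RNA by MAGOH–Y14, and mild buffer retains both forms. Adding 1% Empigen BB distinguishes them because the locked form survives, even without crosslinks. Her bait, however, is CBP80, and her claim concerns association with a capped RNA. She has no recruited and clamped states to tell apart. Nor can the detergent resistance of the exon junction core be assumed for other complexes, so a harsher wash might discard the interaction she wants to see.

She should finish as follows.

First, she should identify the spliced product by size and confirm that its bands are within the imager's linear range. It must be measured separately from the precursor, which also carries a cap. Total counts on the beads would not answer her question.

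Second, she should subtract the tag-only signal at that position from the CBP80 signal, divide by the spliced band in the matching input, and multiply by 0.1. This gives the fraction recovered.

Third, she should do the same for the precursor and for the cap-analogue reaction. Free analogue can reduce splicing as well as cap binding, so that reaction needs its own input as the denominator.

Finally, she should repeat the experiment with fresh reactions and report each value.

Reproducible recovery above background that falls with cap analogue would support cap-dependent association with the spliced reporter. She should describe it in those terms, since this pulldown does not establish that CBP80 itself contacts the RNA.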